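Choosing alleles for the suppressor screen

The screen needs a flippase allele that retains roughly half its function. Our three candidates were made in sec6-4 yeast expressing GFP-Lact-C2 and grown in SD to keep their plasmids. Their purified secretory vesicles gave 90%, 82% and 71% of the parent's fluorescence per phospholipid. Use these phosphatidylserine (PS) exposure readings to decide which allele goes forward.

Growth in SD matters here: even PS-free vesicles may give two-thirds of the parental fluorescence.

1. Repeat the preparations alongside probe-expressing sec6-4 cho1Δ, giving every culture SD with 1 mM ethanolamine. This strain lacks PS and reveals your background, which is necessary because the two-thirds estimate is provisional.
2. Calculate (allele − cho1Δ) / (parent − cho1Δ), because uncorrected percentages understate losses.
3. Choose from replicated, corrected values. With a two-thirds background, the 82% allele retains about half its exposed PS, while the 71% allele retains almost none.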